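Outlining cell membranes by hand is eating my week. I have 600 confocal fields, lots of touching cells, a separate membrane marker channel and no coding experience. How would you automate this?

I'd use Cellpose, which is free, handles touching cells well and has a point-and-click interface.

1. Install it with its graphical interface, ideally on a computer with a GPU.
2. Try the default model on ten varied fields, using the membrane channel plus nuclei if available. Set the approximate cell diameter if prompted.
3. If it makes mistakes, correct five to ten fields and retrain within the interface.
4. Check it against your hand outlines from each condition, keeping those fields out of training.
5. Process all 600 with the documentation's one-line folder command, saving the masks.
6. Load the masks into CellProfiler, exclude cells touching the image edge and measure the original images. For membrane intensity, subtract slightly shrunken masks to make rings.

If installation stalls, try Fiji's MorphoLibJ Morphological Segmentation, which suits bright, continuous outlines.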